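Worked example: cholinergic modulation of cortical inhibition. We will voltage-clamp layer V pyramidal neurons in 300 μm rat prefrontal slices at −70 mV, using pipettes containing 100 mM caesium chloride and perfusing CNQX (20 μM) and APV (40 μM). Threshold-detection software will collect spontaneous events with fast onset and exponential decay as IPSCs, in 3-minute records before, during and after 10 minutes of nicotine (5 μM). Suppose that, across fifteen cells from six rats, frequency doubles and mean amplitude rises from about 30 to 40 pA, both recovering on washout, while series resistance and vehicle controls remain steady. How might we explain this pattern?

With high internal chloride, GABA-A currents are inward at −70 mV, so could excitatory events or noise be contaminating the count? CNQX and APV at these concentrations essentially abolish fast glutamatergic currents, and 30–40 pA events stand well above typical noise of a few picoamperes. False detections near threshold would also pull mean amplitude down, whereas it rises. Washout, steady series resistance and vehicle controls exclude drift.

Doubled frequency indicates more GABA release, and action potentials generally evoke larger IPSCs than single vesicles do. The likeliest explanation is that nicotine reversibly excites GABAergic interneurons, adding larger, spike-driven IPSCs that raise both frequency and mean amplitude.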